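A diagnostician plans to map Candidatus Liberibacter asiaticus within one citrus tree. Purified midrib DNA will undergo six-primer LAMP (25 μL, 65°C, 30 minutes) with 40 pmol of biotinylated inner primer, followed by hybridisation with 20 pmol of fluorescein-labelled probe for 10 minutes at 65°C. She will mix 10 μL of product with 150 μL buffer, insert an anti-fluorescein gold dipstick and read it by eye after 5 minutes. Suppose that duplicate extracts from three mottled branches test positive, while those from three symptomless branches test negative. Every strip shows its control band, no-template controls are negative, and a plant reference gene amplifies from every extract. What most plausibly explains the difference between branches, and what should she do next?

Let's first ask what this kind of assay was built around. Liberibacter tests are typically established on purified DNA from infected citrus midribs, and they rely on phloem-rich tissue, few inhibitors and enough bacteria in the sampled piece. We have the same tissue and preparation here. The plant gene amplifies from every extract, so failed extraction or strong inhibition confined to the three symptomless branches is unlikely. What we cannot assume is bacterial abundance, which is exactly what she is mapping.

Could reading by eye hide positives that a gel would show? LAMP usually makes abundant product once it takes off, and a dipstick detecting biotin and fluorescein on the same complex is generally about as sensitive as an ethidium bromide gel. For the readout to create this pattern, all six negative extracts would have to stop within a narrow window where product shows on a gel but not on a strip. That is unlikely, and it would still point to less target in those branches. The control bands also tell us that the strips flowed properly.

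We might consider carryover in the positives, but contamination would hardly follow symptoms across duplicate extracts while sparing the no-template controls.

So we most plausibly have uneven colonisation of the phloem, with plenty of bacteria in mottled branches and none, or too few to detect, in the sampled symptomless leaves. She should record those branches as not detected and regard the whole tree as infected. Next she should extend the map with several leaves along each branch and some fibrous roots, check positive and negative extracts by quantitative PCR, and resample the negative branches later if the tree is retained.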